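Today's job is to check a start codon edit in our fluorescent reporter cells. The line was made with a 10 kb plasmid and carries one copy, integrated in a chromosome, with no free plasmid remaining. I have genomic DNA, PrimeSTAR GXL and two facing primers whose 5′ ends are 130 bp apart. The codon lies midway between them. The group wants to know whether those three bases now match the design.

Should I expect anything besides the small amplicon? On a circular plasmid of this size, GXL can extend such a pair around the whole template, giving a second product equal to the circle plus 130 bp. Tandem copies can do the same. That product is useful when every base of a circle is needed, because it carries internal copies of the sites that the oligos otherwise conceal.

This line has a single integrated copy, though. A polymerase leaving the construct continues into the chromosome and never meets those sites again. There is no route to a full-circle product. The codon also lies between the primers, so its bases will be copied from the cells' DNA.

I will run an ordinary short PCR, with unedited cells and water as controls, and look for the 130 bp band on a 2% gel. Then I will clean it up, submit it for amplicon sequencing, trim the primers and compare the codon with the design. That will answer the question.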